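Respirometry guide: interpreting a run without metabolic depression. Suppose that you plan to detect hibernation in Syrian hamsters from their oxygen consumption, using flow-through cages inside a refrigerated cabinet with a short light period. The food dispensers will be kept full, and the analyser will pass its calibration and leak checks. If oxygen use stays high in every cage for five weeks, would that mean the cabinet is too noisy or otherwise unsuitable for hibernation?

Five weeks of high oxygen use is normal under these conditions and is no evidence of a faulty cabinet. Syrian hamsters take about three months to hibernate with cold and short days alone, however you detect it.

Onset comes at about one month in almost all animals when cold acclimation is followed by stepped rationing. Food shortage is probably responsible, though stock, weight and housing may contribute. That timing is known in one outbred stock, so check it in yours.

If underfeeding would confound your metabolic measurements, keep the dispensers full and extend the run. If it would not, pilot this complete sequence:

1. Set criteria for warming and refeeding, since failure to arouse can kill.
2. Maintain 5 °C and 8 hours of daily light throughout.
3. After three weeks, give animals weighing 115–135 g daily rations of 10 g, 5 g and then 3 g thereafter.
4. Keep randomized, weight-matched controls freely fed on the same diet.
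5. Alongside oxygen use, log core temperature every 90 minutes for three to four weeks of restriction.

Adopt the sequence if the traces show both early entry and recurring spontaneous arousals.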